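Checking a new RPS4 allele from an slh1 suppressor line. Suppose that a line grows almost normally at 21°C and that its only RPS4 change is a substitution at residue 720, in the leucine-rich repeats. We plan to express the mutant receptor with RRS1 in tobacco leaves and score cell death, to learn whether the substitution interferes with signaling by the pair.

Use the standard full-length assay for this allele.

1. Check the position. TIR substitutions such as A38V and L101F need an additional test, because they support death in the full-length pair yet abolish it in the isolated domain. That test uses residues 1–250. Residue 720 lies well outside this stretch, so a fragment made from this allele would simply be wild type.
2. Introduce the substitution into full-length RPS4, since the construct must contain the change being tested.
3. Coinfiltrate it with RRS1-SLH1 and, separately, with RRS1-R plus AvrRps4 or PopP2. This covers both autoactive and effector-triggered signaling.
4. Put the same combinations with wild-type RPS4 on each leaf, to show that the leaf can respond.
5. Immunoblot at two days, because a missing protein also gives a healthy patch.
6. Score death at three days. If the mutant accumulates normally and fails where wild type kills, record it as impaired in the pair. If it still kills, record that this assay detected no defect.

Go ahead with the full-length constructs only.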